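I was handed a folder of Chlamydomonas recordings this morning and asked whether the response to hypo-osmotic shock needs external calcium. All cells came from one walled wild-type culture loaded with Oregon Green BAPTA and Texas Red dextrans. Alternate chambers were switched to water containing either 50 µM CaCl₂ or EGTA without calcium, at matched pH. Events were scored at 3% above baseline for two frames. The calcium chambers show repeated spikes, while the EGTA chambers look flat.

These cells have walls, and both groups came from the same culture. I would hesitate over flat traces from a wall-deficient mutant, because such cells can fail to spike on dilution even with calcium available. Their silence in EGTA would tell me nothing. That explanation does not apply to this folder, where cells of the same walled stock respond in the neighbouring runs.

The shock is strong enough, and the cutoff suits the small signals from these dyes, so I can make the usual comparison between treatment and control. I will count responders and total cells in each chamber over the first minute, keeping flagella out of the measured regions. I will use the frames before the switch to estimate false positives, then report the responding fractions with their uncertainty. If none of the n cells in EGTA responds, I will give roughly 3/n as the 95% upper bound.

Provided the counts agree with how the traces look, I will write that the spikes depend on external calcium under these conditions.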